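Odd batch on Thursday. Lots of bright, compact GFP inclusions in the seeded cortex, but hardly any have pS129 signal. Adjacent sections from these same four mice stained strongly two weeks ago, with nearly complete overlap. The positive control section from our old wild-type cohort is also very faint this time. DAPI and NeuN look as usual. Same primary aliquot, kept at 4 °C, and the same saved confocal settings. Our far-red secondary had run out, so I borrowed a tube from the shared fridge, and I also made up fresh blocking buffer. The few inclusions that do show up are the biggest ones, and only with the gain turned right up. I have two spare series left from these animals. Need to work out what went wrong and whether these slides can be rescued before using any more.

The borrowed secondary is the likeliest culprit. Your positive control faded too, while GFP and NeuN are fine, which points to the pS129 detection rather than the mice. Read the tube first: it must match your primary's host species and, for a mouse monoclonal, its isotype. Check that the dye suits your saved laser and emission settings, and that the dilution was right. Even a correct tube may have degraded.

Next comes the blocking buffer. Milk or casein can weaken phospho-specific staining, and serum from the primary's host species will soak up the secondary. A goat anti-rabbit in goat serum is fine, for example, but an anti-goat is not. Also check that you added Triton. Primary deterioration is less likely over two weeks at 4 °C, unless the aliquot was diluted or contaminated.

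Before staining anything, image a slide from two weeks ago. If it is still bright, the far-red laser and detector are fine. Then use old wild-type control sections to test the borrowed secondary against a fresh or proven one, each in Thursday's buffer and a remade batch, typically 5% normal serum from the secondary's host with 0.3% Triton. If all four are faint, try a new primary aliquot.

The slides can probably be rescued, because the primary should still be bound if the secondary was at fault. Try one first. Soak the coverslip off in PBS without sliding it, wash three times for ten minutes, and apply good secondary at about 1:500 for two hours at room temperature in the dark. If it stays weak, reblock and repeat the primary overnight at 4 °C, then the secondary. Avoid heat retrieval, which can destroy GFP fluorescence.

Rescued slides should be fine for confirming overlap, but don't pool their intensities with other batches. Hold both spare series until the control stains strongly again, then use one if you need quantitative data.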